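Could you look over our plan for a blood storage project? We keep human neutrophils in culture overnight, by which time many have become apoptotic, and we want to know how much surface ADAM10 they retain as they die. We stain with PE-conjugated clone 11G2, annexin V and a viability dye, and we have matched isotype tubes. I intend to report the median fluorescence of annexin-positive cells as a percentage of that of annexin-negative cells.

That percentage could suggest a loss that never happened. On apoptotic T cells, 11G2 staining nearly disappears while ADAM10-dependent shedding rises, probably because exposed phosphatidylserine draws the epitope against the membrane. Your neutrophils expose the same lipid, and an isotype cannot correct for a hidden epitope. The mechanism is inferred, so test it in your cells.

1. Most importantly, add a measurement that does not need that epitope exposed. Sort equal numbers of intact annexin-positive and annexin-negative cells, checking caspase status in aliquots. Label with membrane-impermeant biotin on ice, quench, lyse, capture on streptavidin and run a denaturing blot for mature ADAM10. Include no-biotin and cytosolic-protein controls.
2. Choose an antibody to another extracellular epitope. It could be hidden too, so validate it against that blot and a knockout line.
3. Stain cold, unfixed neutrophils with each antibody in parallel, and gate on dye-excluding cells.
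4. Subtract each population's background, then divide the apoptotic signal by the live signal.

A much lower ratio with 11G2 points to masking, while matching decreases support real loss. Until then, call your readout "11G2 epitope accessibility."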